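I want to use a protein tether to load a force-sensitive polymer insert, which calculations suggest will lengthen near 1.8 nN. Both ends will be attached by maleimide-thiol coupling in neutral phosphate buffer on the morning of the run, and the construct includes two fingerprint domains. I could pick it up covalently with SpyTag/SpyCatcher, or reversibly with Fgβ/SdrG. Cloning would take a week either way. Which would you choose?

Your options differ in how often the supporting links get loaded, as well as in the strength of the handle. That matters whenever loading can change a support for the better. A coupling that releases harmlessly gives the support many rounds of conditioning, whereas a permanent one tests it to destruction in its original state. The sturdier coupling can then give the frailer assembly.

Your supports are the maleimide adducts. With Spy pickup, they may fail before the insert feels 1.8 nN. You would collect traces with good fingerprints and no lengthening, and might blame the calculations or the synthesis.

Covalent pickup on these anchors can give a lower maximum than a strong reversible pair, which can exceed 2 nN. The explanation is probably that stretching drives hydrolysis of the adduct's succinimide ring, and the opened form is stronger. Reversible pulls allow this to happen over many cycles, particularly on the tip, while a covalent tether gets one pull with its rings still closed. The evidence is thin, so I can't tell you how far short it would fall.

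Clone the Fgβ/SdrG version. Run a pilot, keep only single tethers showing both fingerprint domains, and count how many pass 1.8 nN at your intended loading rate. If the insert never lengthens, report it as stable only up to the forces that those tethers actually reached.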